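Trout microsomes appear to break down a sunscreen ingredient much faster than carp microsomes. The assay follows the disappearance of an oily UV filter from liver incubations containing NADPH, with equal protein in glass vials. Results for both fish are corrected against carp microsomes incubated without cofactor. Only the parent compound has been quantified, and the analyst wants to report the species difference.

Check trout recovery without NADPH first. Background loss of hydrophobic compounds can vary between preparations by tens of percentage points under matching conditions, so the carp control could create all the apparent trout activity.

Run replicate tubes with and without NADPH for each fish. Divide the extra parent lost with NADPH by starting parent and multiply by 100. Treat differences within replicate scatter as unresolved. Until then, give only parent recovery for trout, state that its metabolism is undetermined, and withhold even an approximate species comparison.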